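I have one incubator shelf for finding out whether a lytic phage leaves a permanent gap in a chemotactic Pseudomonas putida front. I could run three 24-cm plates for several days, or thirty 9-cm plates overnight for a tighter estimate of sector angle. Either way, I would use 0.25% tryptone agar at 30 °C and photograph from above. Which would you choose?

Best answer: Permanence concerns the end of a process, and an overnight angle describes its beginning. Where removing consumers lets something they seek remain, the emptied region can attract replacements. Replicating the early measurement cannot reveal that delayed response.

Your phage removes the consumers, and the attractant they leave could turn neighbouring cells into the gap. Thirty small plates might thus give a very precise angle and a false impression of lasting exclusion.

With E. coli, a straight-sided sector can close in just this way, leaving a narrow infection that migrates with the front. Standard dishes miss it, as do models that merge food with attractant or assume exponential lysis times. For P. putida this is only a suspicion, but the three large plates can test it.

Passage cells from the leading edge until their speed is stable. Inoculate near a corner, put phage about 2 cm ahead, and guard against evaporation, checking that your aerobic host still migrates normally if you use oil. Record for 48 hours, or longer if the front is slow. Plot the gap at the leading edge: closure should appear as a rise and then a fall. Accept a final width only when it holds constant and the infection keeps up.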